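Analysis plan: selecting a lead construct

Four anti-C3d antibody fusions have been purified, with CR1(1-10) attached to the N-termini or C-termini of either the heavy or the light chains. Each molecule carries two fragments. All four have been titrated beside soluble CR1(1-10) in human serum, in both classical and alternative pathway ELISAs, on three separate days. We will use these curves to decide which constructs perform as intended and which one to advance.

The ELISA signal arises when surface convertases drive C5b-9 deposition. Alternative-pathway convertases form on clustered C3b, where two tethered CR1 units can probably bind together, whereas C4b-based classical convertases appear to benefit less. A uniform twofold benchmark would therefore make an underperforming construct look satisfactory.

We will calculate R = IC50(monomer) / IC50(fusion) within each plate, using moles of intact protein and matched serum dilution. Curves must include both plateaus. Log R will be averaged across days, and each pathway will have its own ranking.

The heavy-chain C-terminal construct is expected to perform best, with R around 6 to 12 in the alternative pathway and around 2 in the classical pathway. N-terminal constructs may be weaker, especially in the classical assay. Any construct with an alternative-pathway R of 1 to 3 will be checked for clipping before its geometry is blamed.

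These expectations come from one protein family, so our own ratios will decide the lead, with confirmation by hemolysis. C3d binding will be measured separately, because high potency does not demonstrate targeting.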